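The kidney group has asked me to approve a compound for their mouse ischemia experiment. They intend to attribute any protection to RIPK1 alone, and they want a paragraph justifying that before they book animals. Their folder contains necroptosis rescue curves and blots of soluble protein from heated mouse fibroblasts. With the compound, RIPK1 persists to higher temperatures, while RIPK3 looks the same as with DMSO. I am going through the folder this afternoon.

A quick approval would call this compound RIPK1-selective when it could be dual, and the animal work might then credit the wrong kinase. Unchanged cellular RIPK3 is also what I would expect from GSK′872, which certainly binds and inhibits the purified enzyme. Repeating the blots with that reference is unlikely to rescue the argument.

My approval has to wait for recombinant mouse RIPK3 kinase domain. I'll request SYPRO Orange melts with a threefold compound series starting at 30 µM, plus vehicle and 30 µM GSK′872. I also want ADP production measured after four hours with 10 nM enzyme and 10 µM ATP, taking 1 µM GSK′872 as complete inhibition.

If only the reference shifts and inhibits, I'll write that the compound probably spares RIPK3's kinase domain. If their compound does both too, they need another tool. If the reference fails, we troubleshoot.

Their RIPK1 result remains useful. Few ligands and cell types underlie the RIPK3 caveat, so I'd revisit the cellular assay if some known binder reproducibly shifted it in their fibroblasts.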